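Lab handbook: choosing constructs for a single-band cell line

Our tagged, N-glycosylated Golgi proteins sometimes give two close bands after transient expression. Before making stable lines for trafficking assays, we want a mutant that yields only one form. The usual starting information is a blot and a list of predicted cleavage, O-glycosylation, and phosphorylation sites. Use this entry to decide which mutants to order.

1. Establish what separates the bands before ordering, since a wrong assignment wastes the whole mutant series. Lyse with protease inhibitors to limit degradation, leaving out phosphatase inhibitors.
2. Denature, then add nonionic detergent so that SDS does not disable the enzymes.
3. Set up mock, phosphatase, PNGase F, and two-enzyme tubes under matching conditions. Remove glycans before adding phosphatase and cofactors. Never skip the fourth tube, because a doublet can resist each enzyme and yield to the combination.
4. Base the decision on PNGase F with versus without phosphatase. Glycans may hide phosphate or its mobility effect, which an enzyme activity control would not detect.
5. Check that any merged band keeps approximately the total signal, since losing one form looks similar.
6. Order N-glycosylation mutants if PNGase F suffices for merging, and phosphosite mutants if phosphatase is needed. Otherwise, prioritize cleavage, O-glycosylation, or start sites, remembering that phosphate can resist digestion.
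7. Blot the mutants transiently before selecting lines. This procedure rests on little evidence and does not identify sites.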